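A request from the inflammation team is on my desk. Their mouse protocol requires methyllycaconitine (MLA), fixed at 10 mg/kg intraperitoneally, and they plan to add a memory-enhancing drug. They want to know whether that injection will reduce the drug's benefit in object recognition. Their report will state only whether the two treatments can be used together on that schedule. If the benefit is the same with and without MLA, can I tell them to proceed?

I'd be wary if anyone meant to turn this into "the drug doesn't act through α7." At that dose MLA seems to occupy only around a sixth of the α7 receptors in a mouse's brain, and its results vary by lab. For a claim about mechanism, I'd first have to show that the regimen stops a known α7 agonist in the same task.

But their question concerns the injection itself. The dose is fixed, and the report goes no further than compatibility. Whether MLA occupies few receptors or most, an unchanged benefit answers them. Swapping in another blocker would test a treatment they aren't going to use.

So the ordinary four groups will do: vehicle, drug, MLA, and drug plus MLA, all on their schedule and scored blind. I'll estimate the drug's benefit with and without MLA, using enough mice to detect a loss they would care about. If it holds up, I'll report that this MLA regimen doesn't interfere and give them the go-ahead.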